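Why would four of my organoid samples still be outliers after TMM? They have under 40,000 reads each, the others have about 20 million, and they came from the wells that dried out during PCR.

Those four are failed libraries, and TMM cannot rescue them. They have at least 500 times fewer reads than the rest, so a gene with 200 reads in a good sample would usually get none. Scaling cannot restore that missing information, and the reads you do have are probably biased by the failed PCR.

1. Drop all four, recording the read counts and evaporation as the reason.
2. Redo gene filtering, TMM and PCA on the remaining samples, since the failures may have distorted all three. Check neighbouring wells for milder damage, such as fewer detected genes or higher duplication.
3. Check your replication. If each condition still has at least three independent samples and is not confounded with batch, carry on with the analysis.
4. If you need those samples, remake the libraries from leftover RNA or unamplified cDNA, including one or two successful samples to gauge the batch effect. If nothing remains, grow replacements alongside fresh controls. Resequencing is only worthwhile if a trace and qPCR show a decent amount of correctly sized library, which is unlikely here.

For the next plate, press the seal firmly around the edges, check the heated lid is making contact, and avoid the outer wells if you can. Randomise conditions across positions too, so one lifted corner cannot take out a whole group.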